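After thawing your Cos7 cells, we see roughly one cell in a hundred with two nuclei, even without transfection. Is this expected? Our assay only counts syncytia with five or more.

Yes, that is normal. Around 1% binucleate cells is unremarkable for Cos7, and they usually arise when a cell completes mitosis but fails to divide. They can be a little more common just after thawing. With your cutoff of five nuclei they will not be counted, so you can go ahead.

Give the cells two or three passages to recover before the assay, and split them before they become fully confluent. Include an empty vector well in each experiment and score it exactly like the test wells. Cos7 cultures contain the occasional giant cell with several nuclei or one deeply lobed nucleus, and that control will give you the true background at your threshold.

When scoring, view the nuclear stain together with phase contrast or a cytoplasmic marker, so that a tight clump is not mistaken for a syncytium.

I would only look further if untransfected wells began to show cells with five or more nuclei regularly, or the proportion kept rising with passage. In that case, test for mycoplasma and thaw another vial. It is worth freezing a few vials at an early passage so you have that option.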